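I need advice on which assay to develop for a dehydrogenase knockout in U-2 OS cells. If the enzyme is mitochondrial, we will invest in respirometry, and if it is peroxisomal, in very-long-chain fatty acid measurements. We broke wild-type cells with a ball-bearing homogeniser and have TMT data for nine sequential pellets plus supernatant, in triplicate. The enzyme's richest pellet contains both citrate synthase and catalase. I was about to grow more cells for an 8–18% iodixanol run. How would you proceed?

The usual move is to dismiss mixed pellets and trust a gradient, but that could cost you the separation you need. An equilibrium gradient sorts by density, and these organelles can lie close together in 8–18% iodixanol. Pelleting rate follows diameter² × (particle density − medium density), so a particle twice as wide sediments four times as fast, other things being equal. That is probably why closely spaced spins can tell mitochondria from peroxisomes after gentle lysis. Start with the data you have.

1. Within each replicate, express every protein's ten signals as shares of their sum.
2. Choose established markers for all major compartments, including endosomes, which can mimic peroxisomes.
3. Plot the profiles and their principal components, looking beyond the first two before deciding that anything overlaps.
4. Using full profiles, calculate the mean Euclidean distance between mitochondrial and peroxisomal markers. Divide it by the mean distance within the mitochondrial set, then separately by that within the peroxisomal set. You want both results comfortably above one.
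5. Repeat for the likelier trouble spots, which are peroxisome versus endoplasmic reticulum (ER), ER versus plasma membrane, and lysosome versus mitochondrion.
6. Combine classes you cannot resolve, train a classifier and check its cross-validated marker F1 scores.
7. Develop respirometry if the enzyme is consistently and confidently mitochondrial, or the fatty acid assay if it is peroxisomal. If it is intermediate or lands in a combined class, image it before committing.

The evidence favouring pelleting is narrow and other labs' results are mixed, so let your markers decide. In mouse liver, pelleting followed by a denser iodixanol gradient separates the pair well, with peroxisomes at the higher density. Whether tissue, prefractionation or gradient explains that is unknown. If you do need a gradient, blot its fractions for both organelles before paying for more TMT.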